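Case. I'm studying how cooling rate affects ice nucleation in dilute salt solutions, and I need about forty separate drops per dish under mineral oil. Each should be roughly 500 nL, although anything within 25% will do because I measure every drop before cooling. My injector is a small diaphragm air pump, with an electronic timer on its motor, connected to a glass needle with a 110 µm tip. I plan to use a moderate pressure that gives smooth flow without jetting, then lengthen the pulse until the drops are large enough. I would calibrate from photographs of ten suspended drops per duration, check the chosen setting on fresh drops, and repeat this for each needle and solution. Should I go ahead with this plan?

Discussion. A 500 nL drop is about 0.98 mm across, and the permitted volume range corresponds to diameters of roughly 0.89 to 1.06 mm. Photographs can resolve that easily. Gravity barely distorts a suspended drop of this size in oil, so converting diameter to volume should be reliable.

Consistent drops need not mean that the timer controls their size, since a drop falling off under its own weight would also be reproducible. However, with a 110 µm tip, an interfacial tension of a few tens of millinewtons per metre and the buoyancy of mineral oil, detachment should require several microlitres or more. The target lies well below that, and the series of durations would expose any plateau.

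The pump is a more plausible source of trouble. Its motor takes time to start and stop, it delivers separate strokes, and trapped air can keep pushing after the power ends. Capillary pressure at the tip, around one or two kilopascals, also has to be overcome. Very short pulses might therefore deliver nothing or scatter badly. Yet the plan does not assume that volume is proportional to time. A repeatable delay or tail is absorbed into the calibration, while an erratic one appears in the spread of ten drops. Lengthening the pulse at moderate pressure also averages over more strokes, and the wide tip makes clogging by dilute salt unlikely.

A setting might look good by chance or fail with another needle, but the fresh drops and repeated calibrations already address both possibilities. Drift across forty drops could matter scientifically, because larger drops tend to freeze warmer and could imitate an effect of cooling rate. Measuring every drop before cooling makes any such difference visible and allows it to be accounted for, so the conclusion does not rest on the injector's precision.

None of these concerns calls for a change. The method is very likely to meet a 25% tolerance, and a failure would show up cheaply before any freezing run. The plan should go ahead as written.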